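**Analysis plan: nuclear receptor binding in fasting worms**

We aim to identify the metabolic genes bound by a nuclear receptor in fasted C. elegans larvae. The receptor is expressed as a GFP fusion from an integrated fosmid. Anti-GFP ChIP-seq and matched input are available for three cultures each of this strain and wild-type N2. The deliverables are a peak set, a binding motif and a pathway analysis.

Only the tagged strain carries the fosmid, so it has extra copies of the receptor gene and its cloned neighbors. Their reads map to the native locus, where suspect peaks may survive both controls and recur in every culture.

We will compare ChIP/input ratios between strains, since ratios should cancel copy number whereas subtraction does not. That safeguard is untested, so every peak within the fosmid's source interval will still be excluded by default, regardless of significance.

The interval will be defined by aligning the clone's ends. Its peak count will be compared with equally long flanks and with N × L/G, for N total peaks, clone length L and mappable genome size G.

The motif will be learned outside the interval. An excluded peak will be readmitted only if it has a strong match near a distinct summit and such matches are rare in random local windows of equal size. Pathway analysis will follow.

Because the evidence for this filter is slim, we will check that excluded peaks are motif-poor and that no pile-up remains. We will report the coordinates and each decision, noting that real sites without motifs may be lost.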